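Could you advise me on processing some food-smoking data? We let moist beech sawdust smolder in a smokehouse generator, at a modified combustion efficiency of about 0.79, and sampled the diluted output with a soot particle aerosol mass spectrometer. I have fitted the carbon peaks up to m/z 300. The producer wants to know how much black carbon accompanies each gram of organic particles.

The instrument's laser can apparently turn organics in smoldering smoke into char, which then registers mostly as C₅⁺ and heavier clusters. Totaling your peaks could thus exaggerate black carbon by an order of magnitude.

Keep just C₁⁺–C₄⁺, since C₅⁺ is the worst offender. Divide their nitrate-equivalent total by collection efficiency and by a relative ionization efficiency calibrated on those four peaks. Then divide by organic mass from the same laser-on intervals.

The cutoff has had little testing, so verify your sawdust ratio through thermal-optical filter analysis before answering the producer.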